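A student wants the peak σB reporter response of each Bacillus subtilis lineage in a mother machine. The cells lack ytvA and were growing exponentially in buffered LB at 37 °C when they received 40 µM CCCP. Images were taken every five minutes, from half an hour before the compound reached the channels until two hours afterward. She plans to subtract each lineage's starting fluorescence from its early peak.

The right scoring window follows from how the signal arises. A compound reaches the cells, disturbs their energy supply and activates σB, after which the reporter is made and matures. Measured fluorescence is therefore F(t) = B + A × f(t), where B is baseline, A is amplitude, and f(t) is fractional induction at time t after arrival. Subtracting B recovers A only when f(t) is near 1.

An early reading fails when the disturbance develops slowly. With 60 µg/ml mycophenolic acid, which depletes guanine nucleotides, f reaches 0.5 only at about 190 minutes, and scoring must wait for a plateau hours later.

Here the compound is CCCP, which blocks ATP production directly. At this dose, f reaches 0.5 in about 20 minutes, and the response is transient. Her recording covers the expected peak, and waiting longer would only lose signal.

She should proceed as planned. For each lineage, she averages the pre-arrival frames to obtain B, locates the early peak, and calculates A = F(peak) − B, with the usual check for dying cells and crowded channels.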